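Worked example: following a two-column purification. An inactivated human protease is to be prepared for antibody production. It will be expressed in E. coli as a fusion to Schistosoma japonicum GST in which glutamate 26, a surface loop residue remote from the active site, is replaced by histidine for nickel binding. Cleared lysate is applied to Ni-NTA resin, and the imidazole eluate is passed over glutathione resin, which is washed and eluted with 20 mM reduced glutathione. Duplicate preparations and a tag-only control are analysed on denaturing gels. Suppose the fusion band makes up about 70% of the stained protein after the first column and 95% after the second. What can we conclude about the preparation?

The two-column purification has worked, giving a fusion protein that is about 95% pure by staining and suitable for ordinary antibody production.

Contaminants fell from about 30% of the stained protein to about 5%. The ratio of fusion to contaminants therefore rose from roughly 2.3:1 to 19:1, an enrichment of about eightfold. This is what we expect from columns that select for different properties. Host proteins that stick to nickel seldom bind glutathione too, so most pass through the second column.

Could replacing glutamate 26 have damaged the tag? A single change in a surface loop far from the glutathione site is unlikely to disturb folding or binding. Moreover, the final material was retained through washing and released by free glutathione, which is the behaviour of a folded, functional GST. The substitution gives no reason to doubt the result.

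Agreement between the duplicates will show whether the purification is reproducible, and the tag-only control marks where free GST runs, helping to distinguish it from the larger fusion. The percentages describe purity and are approximate, because proteins stain differently. Yield is obtained separately, from the concentration and volume of the final eluate.

The fusion-containing fractions can now be pooled, exchanged into a suitable buffer and quantified for immunisation. As with any GST fusion, some antibodies will recognise the tag, and the tag-only protein can be used to absorb those from the antiserum.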